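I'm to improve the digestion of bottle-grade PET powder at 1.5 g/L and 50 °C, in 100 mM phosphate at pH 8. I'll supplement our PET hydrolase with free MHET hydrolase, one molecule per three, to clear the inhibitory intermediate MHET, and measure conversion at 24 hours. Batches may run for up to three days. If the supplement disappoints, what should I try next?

Acidification is the obvious suspect, but this little PET releases only about 16 mM of acid equivalents, which won't exhaust the buffer. What bothers me is judging a cure before the trouble has developed. Removing an inhibitor helps only once it would have accumulated, whereas interference can start immediately.

My helper might hinder the hydrolase, perhaps at its cleft or on the plastic, while MHET is still scarce. I could keep lowering the dose, lose every time, and discard an enzyme that would help tomorrow.

Even small additions can depress 24-hour conversion despite purer product, with a middle dose winning only around 48 hours. Other labs get mixed results, so my next move is to check with a time course. I'll fix the hydrolase, set helper ratios of 0, 1:6, 1:3, 1:2 and 1:1, and sample every 12 hours to 48, continuing if the gap is closing. I'll compare total aromatic products with the helper-free control, pick the dose at harvest time, and confirm it in a fresh series.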